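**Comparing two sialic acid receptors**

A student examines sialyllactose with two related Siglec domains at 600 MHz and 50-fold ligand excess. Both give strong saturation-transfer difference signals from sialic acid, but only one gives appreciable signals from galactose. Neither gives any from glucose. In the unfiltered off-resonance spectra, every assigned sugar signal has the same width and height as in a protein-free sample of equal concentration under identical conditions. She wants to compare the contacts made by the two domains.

The unchanged widths and heights are what make this comparison straightforward. Missing STD becomes misleading when exchange between free and bound ligand selectively broadens a contacting residue until it cannot be measured. In that event, broadening counts as evidence of involvement, and a qualitative description must replace percentages. Here the galactose and glucose signals remain intact with both proteins, so ordinary epitope mapping is appropriate.

For each resolved proton, calculate STD = (I_off − I_on)/I_off, where the intensities come from the off- and on-resonance spectra. Divide by the largest value obtained with that protein and multiply by 100. If several saturation times are available, normalize the initial build-up slopes instead, which reduces bias from differences in longitudinal relaxation.

The student can place the two percentage maps side by side. Sialic acid contacts both domains, while galactose receives appreciable saturation from only one. Glucose should be reported as "no contact detected" for both, because it stays sharp and lacks STD. Since each map has its own reference value, the percentages describe contact patterns and do not rank affinities.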